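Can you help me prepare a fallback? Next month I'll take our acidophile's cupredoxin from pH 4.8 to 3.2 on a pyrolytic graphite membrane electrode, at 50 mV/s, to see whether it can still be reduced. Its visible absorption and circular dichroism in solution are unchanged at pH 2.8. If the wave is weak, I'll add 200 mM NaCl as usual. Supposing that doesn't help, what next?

Many would suspect that acid simply strips out the copper, but your absorption spectrum shows that acid alone doesn't. The difference between that measurement and your planned one is the interface. A protein resting on a solid may be pulled out of shape under conditions it otherwise withstands, and screening charges afterwards needn't repair it.

For your cupredoxin on graphite, pH 3.2 is beyond the point where the wave collapses, and salt barely helps. Further adjustments to that film could persuade you, wrongly, that the protein cannot be reduced in acid.

Solution stability doesn't prevent irreversible inactivation on the electrode, probably by distortion of protein that is still attached. Return to 4.8 once, compare the recovered peak area with a control given the same swaps at constant pH, and discard the film if it falls short. Map your surface's limit in small steps, with a new film for each.

To reach 3.2, preincubate fresh cupredoxin one-to-one with its surface-tolerant partner cytochrome, trap the mixture, and slow the scan to 2 mV/s. Run each protein separately, a non-partner and a redox-inactive variant as controls. A peak unique to the working pair would demonstrate reduction, but its position depends on kinetics, so don't report it as a midpoint.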